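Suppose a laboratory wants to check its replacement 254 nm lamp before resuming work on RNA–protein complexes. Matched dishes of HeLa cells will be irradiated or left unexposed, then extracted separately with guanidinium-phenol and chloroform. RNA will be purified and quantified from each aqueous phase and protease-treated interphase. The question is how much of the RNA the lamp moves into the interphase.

Begin with where RNA goes. Free RNA mostly enters the aqueous phase, whereas RNA crosslinked to protein collects at the interphase. Call the recovered amounts A and I. The interphase share is then f = I/(I + A), which cancels differences in starting material.

Without irradiation, a baseline share f₀ reaches the interphase. If UV moves a fraction p of the remainder, the irradiated share is f₁ = f₀ + p(1 − f₀). Rearranging gives p = (f₁ − f₀)/(1 − f₀), assuming comparable recovery across phases and dishes.

Reading a protein's increase as binding would be unsafe, because some protein accumulates with UV while carrying no detectable RNA. Such a claim needs purified complexes and an RNase-dependent shift, or an independent assay. Here, however, every term is a measurement of RNA itself, and no protein is being called a binder. The separately extracted control supplies exactly the baseline required.

Calculate p for each replicate pair, report its mean and spread, and accept a consistent increase as confirmation that the lamp moves RNA into the interphase.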